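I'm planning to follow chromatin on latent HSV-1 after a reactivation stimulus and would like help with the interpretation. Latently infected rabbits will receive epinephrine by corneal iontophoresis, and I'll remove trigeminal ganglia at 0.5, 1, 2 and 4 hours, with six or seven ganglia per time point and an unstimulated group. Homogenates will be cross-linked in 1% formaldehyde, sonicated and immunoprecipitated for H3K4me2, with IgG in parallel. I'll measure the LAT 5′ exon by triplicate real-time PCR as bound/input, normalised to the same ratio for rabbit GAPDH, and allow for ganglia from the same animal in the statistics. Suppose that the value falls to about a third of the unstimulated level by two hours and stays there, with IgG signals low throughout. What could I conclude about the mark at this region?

Your readout is the fraction of LAT 5′ exon DNA recovered with H3K4me2, relative to GAPDH, so I would first ask whether either denominator could produce the fall. Newly replicated, poorly chromatinised viral DNA would inflate the input and dilute the signal without changing the original genomes. However, total viral DNA would have to roughly triple within two hours. Reactivation involves a small minority of latently infected neurons, and substantial replication takes longer, so this is very unlikely. Differences in latent load between ganglia are already handled by bound/input.

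Likewise, GAPDH recovery would have to rise about threefold to explain the result. That is implausible for an already active housekeeping gene averaged over all the cells of the ganglion, and you can confirm it from the unnormalised ratios. The low IgG signals also argue against changing background as the cause.

The more relevant limit is that H3K4me2 recovery depends both on how much H3 is present and on how it is modified. Nucleosome loss, histone replacement, demethylation or conversion to H3K4me3 could each contribute substantially. That affects the mechanism you can claim, but each would still leave less H3K4me2 on this DNA. Parallel total H3 and H3K4me3 immunoprecipitations would help separate them.

You could therefore conclude that H3K4me2 enrichment at the LAT 5′ exon falls about threefold within two hours of the stimulation procedure and remains low at four hours. Because this is an average over viral genomes, it suggests a response across much of the marked latent population, beyond the few genomes likely to produce virus. It is consistent with early remodelling towards a less transcriptionally permissive LAT region, although it does not by itself show active demethylation, reduced LAT transcription or that the change causes reactivation.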